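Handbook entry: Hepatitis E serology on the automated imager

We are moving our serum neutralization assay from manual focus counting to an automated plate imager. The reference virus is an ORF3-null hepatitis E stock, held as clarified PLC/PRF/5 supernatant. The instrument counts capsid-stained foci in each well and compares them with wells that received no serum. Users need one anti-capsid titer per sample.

1. Treat this stock as enveloped. PLC/PRF/5 cells release membrane-covered particles even without ORF3, so the imager would faithfully record positive sera as negative.
2. Combine nine volumes of supernatant with one of 10% (w/v) sodium deoxycholate for 2 hours at 37°C. This exposes the capsid, just as for wild type. Reserve a mock-treated portion for comparison.
3. Reduce the detergent in a 50 kDa polyethersulfone ultrafilter at about 3,300 × g for 10 minutes, saving the retentate.
4. Image cells given identically processed medium, because cell loss can mimic neutralization. Add buffer exchanges if they suffer.
5. Titrate the processed virus, since RNA copies do not measure infectious dose. Pilot 100 focus-forming units with fourfold serum dilutions for 1 hour at 37°C.
6. Check positive and negative sera against both portions before reporting reciprocal 50% endpoints. Neutralization that appears only with treatment indicates shielding.
7. Confirm that treatment shifts viral RNA to a higher density in iodixanol. The evidence covers one genotype 3c strain, so yours needs checking.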